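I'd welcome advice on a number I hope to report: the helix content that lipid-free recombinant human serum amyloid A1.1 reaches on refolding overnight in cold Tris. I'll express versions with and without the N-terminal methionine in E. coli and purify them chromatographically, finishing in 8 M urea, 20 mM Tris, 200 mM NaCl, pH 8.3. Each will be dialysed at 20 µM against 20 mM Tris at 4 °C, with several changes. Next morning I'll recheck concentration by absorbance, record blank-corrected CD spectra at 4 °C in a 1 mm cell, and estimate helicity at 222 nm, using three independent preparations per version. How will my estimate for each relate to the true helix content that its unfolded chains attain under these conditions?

Let's follow the chains from the urea to the cuvette. In 8 M urea, this small, marginally stable protein should be unfolded, and it has no cysteines to form wrong disulfides. As the urea leaves, the chains fold and associate. Could enough remain to hold them back? We would probably need tenths of a molar, whereas several changes of a large bath should bring us to millimolar levels. Folding should be fast compared with that exchange.

Next we ask whether we measure the same population that we put in. Some protein may stick to the membrane, but rechecking the concentration corrects for simple loss. Aggregation would be more serious, because a large precipitated fraction would leave us measuring only the survivors, and suspended particles would inflate the absorbance. However, we have only about 0.23 mg/mL, in cold, low-salt buffer well above the isoelectric point. Those conditions favour soluble oligomers, which count in both absorbance and CD. We expect an absorbance at 280 nm of roughly 0.5 per centimetre, so substantial loss or scattering would be evident in the morning reading.

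Finally, we convert ellipticity into helix. With about 2 mM residues in a 1 mm cell, a protein that was one third helical would give roughly minus 25 millidegrees, which is easily measured, and Tris is transparent enough at 222 nm. Staying at 4 °C avoids melting the structure we just formed. Aromatic contributions and the reference value chosen for a complete helix leave an uncertainty of roughly five percentage points, largely shared by the two versions.

We should therefore expect each estimate to approximate the true average helix content reached under these conditions, within the usual accuracy of single-wavelength CD. We can report it as estimated helicity after overnight refolding at 4 °C, together with the mean residue ellipticity and the conversion used.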